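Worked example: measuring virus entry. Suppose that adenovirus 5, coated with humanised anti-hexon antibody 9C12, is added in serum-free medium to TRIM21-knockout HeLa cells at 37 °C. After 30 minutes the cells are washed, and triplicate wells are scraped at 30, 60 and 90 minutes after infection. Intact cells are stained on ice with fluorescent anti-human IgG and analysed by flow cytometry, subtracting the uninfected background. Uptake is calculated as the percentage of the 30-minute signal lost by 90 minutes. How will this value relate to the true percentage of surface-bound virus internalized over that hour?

The value should be a good approximation of the true percentage internalized, for the virus that was on the surface at 30 minutes.

The detecting antibody cannot enter intact cells, and staining on ice halts endocytosis, so only antibody-coated virions still outside are labelled. Once the uninfected background is subtracted, fluorescence is roughly proportional to their number. Washing removes free virus, so little new binding occurs, and scraping avoids the protease treatment that could strip virions from the cells.

A virion that fell off into the medium would also lower the signal, so the question is how fast detachment is compared with entry. Adenovirus 5 holds on through trimeric fibres that can engage several CAR receptors, and its penton bases then bind integrins. This multivalent attachment makes release slow, and loosely held particles have already been washed away. Entry, by contrast, has a half-time of roughly 10 to 20 minutes at 37 °C. For illustration, with half-times of 15 minutes for entry and five hours for detachment, about 95% of the signal would disappear in the hour, while about 90% of the virus would actually have entered. A gap of that size leaves the interpretation unchanged.

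The coating antibody is also a suitable label. It binds bivalently to the densely repeated hexon, so it stays on the capsid, and it leaves fibre-mediated attachment and uptake intact. Its neutralizing action depends mainly on cytosolic TRIM21, which acts after entry and is absent from these cells.

Thus, if the corrected signal fell from 1,000 units at 30 minutes to 200 at 90 minutes, about 80% of that surface-bound virus was internalized during the hour, with the 60-minute sample showing how quickly it went in.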